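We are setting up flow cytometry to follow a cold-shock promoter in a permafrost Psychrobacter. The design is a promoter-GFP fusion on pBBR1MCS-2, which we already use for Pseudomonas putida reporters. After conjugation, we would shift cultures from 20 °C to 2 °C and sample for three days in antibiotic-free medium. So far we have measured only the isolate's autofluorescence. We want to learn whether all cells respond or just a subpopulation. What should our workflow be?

A rushed experiment could blame empty mating plates on GFP toxicity, or count cells that have lost the plasmid as nonresponders. Working in Pseudomonas does not qualify pBBR1MCS-2 for Psychrobacter, where it can arrive and then fail to replicate. The evidence is limited and varies by laboratory, with the unmodified vector usable in at least one strain, so your isolate needs its own test.

Plan the reporter around a shuttle that carries a replication module from a Psychrobacter plasmid, plus an E. coli origin, a marker and an origin of transfer. Adding such a module can make pBBR1MCS-2 itself usable.

Before building the fusion, conjugate the empty shuttle and your usual vector separately into the isolate. Divide transconjugant counts by recipient counts. If only the shuttle yields colonies, replication is the likely obstacle.

Next, extract plasmid from restreaked colonies and confirm that it is intact. Run a mock three-day cold shift without antibiotic, plate nonselectively, and patch onto selective agar. The sensitive fraction estimates how many cells could look dim through plasmid loss. Insert the fusion once that fraction is well below the smallest subpopulation you care about.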